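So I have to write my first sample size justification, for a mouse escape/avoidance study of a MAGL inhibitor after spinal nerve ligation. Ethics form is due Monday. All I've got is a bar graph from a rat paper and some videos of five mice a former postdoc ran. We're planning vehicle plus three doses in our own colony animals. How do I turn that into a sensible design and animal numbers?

Base the numbers on the smallest effect worth finding, and request a pilot followed by a main study. I'd provisionally ask for 16 mice per group, since neither of your sources gives a reliable effect size.

Choose one primary outcome, such as the change in percentage of time in the light from the first to the last five minutes of a 30-minute test, which separates learning from starting preference. Estimate the rat SD from the graph (SEM times the square root of n, only a rough guide if it shows a different outcome), score your videos if the conditions were comparable, and take the larger SD.

Suppose that gives 15 percentage points and you want to detect a 20-point reduction. In G*Power, choose a two-tailed, two-sample t test with 80% power and alpha of 0.0167, covering three comparisons with vehicle. You need about 14 per group, or 16 allowing for losses. An SD of 20, or a 15-point reduction, would push that to about 23 before losses, so substitute your own estimates.

I'd add a sham group to demonstrate the injury effect and a gabapentin group, around 30 mg/kg, to make a negative result interpretable. Six groups of 16, plus a pilot of six sham and six ligated mice per sex, comes to 120. Use both sexes, randomize within sex and cage, and test blind, once per mouse because avoidance is learned. Record locomotion too, as MAGL inhibitors can reduce movement, and a sedated mouse sitting in the dark looks pain free.

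These numbers assume you can pool the sexes, but females may not shift toward the light under settings that work in males, leaving the drug nothing to reduce. If either sex fails the pilot, adjust the stimulation or training first.

For the form, you could adapt this: "Assuming an SD of 15 percentage points, estimated from published rat data and preliminary mouse recordings, 14 mice per group provides at least 80% power to detect a 20-point difference between each dose and vehicle (two-sided familywise alpha 0.05). We request 16 per group to allow for surgical losses and predefined exclusions. A 24-mouse pilot will first check avoidance and variability in each sex in our colony, and we will seek an amendment if larger groups are needed. Sexes will be pooled only if their ligated vehicle controls show similar avoidance. A sex without avoidance will be reported as inconclusive."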